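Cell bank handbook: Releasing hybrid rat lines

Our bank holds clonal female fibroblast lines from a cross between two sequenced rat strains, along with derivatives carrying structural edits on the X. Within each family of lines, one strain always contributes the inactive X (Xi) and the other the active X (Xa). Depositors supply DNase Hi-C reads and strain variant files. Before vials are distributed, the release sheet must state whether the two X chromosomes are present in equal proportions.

Base the release value on trans pairs, meaning those that link different chromosomes.

1. Remove duplicates and require mapping quality of at least 30 at each end, because repeated or misplaced reads distort allele counts.

2. Discard all within-chromosome (cis) pairs and all pairs linking the two Xs. This step matters most. Cis pairs can inflate the Xi count, so treating the whole library as coverage could condemn a normal stock.

3. Assign each remaining end to a strain using only the variants it covers. Its partner lies on another chromosome and cannot identify its allele.

4. For every chromosome c, record I(c) for the Xi strain and A(c) for the Xa strain. Set aside autosomes with clearly unusual I(c)/A(c), since even founder stocks can be aneuploid.

5. Report Xi/Xa = [I(X)/A(X)] / [ΣI(c)/ΣA(c)], summing over the accepted autosomes to correct general mapping bias. Do not substitute division by the founder line. Edited derivatives can have greater cis inflation than their founder, leaving a false excess.

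6. Compare the result with individual autosomal ratios scaled by the same denominator, because these show the background variation. Values near 1 indicate balance, near 2 an extra Xi, near 0.5 an extra Xa, and near 0 a lost Xi. Mixed stocks give intermediate values.

7. Recalculate with all pairs, cis pairs, and cis pairs separated by at least 20 kb. A surplus absent from trans suggests an artifact of contact recovery.

8. Seek confirmation from genomic DNA or ChIP input. The procedure rests on limited mouse evidence, its mechanism is unproven, and compaction or position could influence trans counts. Do not certify the absence of low-level mosaicism, for which it is untested.

9. Attach a karyotype and Xist RNA FISH, since a ratio neither separates 1:1 from 2:2 nor shows that an X is silent.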